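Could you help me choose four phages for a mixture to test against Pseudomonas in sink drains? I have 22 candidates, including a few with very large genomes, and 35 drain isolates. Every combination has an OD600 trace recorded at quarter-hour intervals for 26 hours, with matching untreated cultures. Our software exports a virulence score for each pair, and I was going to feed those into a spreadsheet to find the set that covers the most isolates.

Rebuild the coverage table from the raw traces before choosing the mixture. Conventional virulence scores ignore everything after the untreated culture enters stationary phase. Certain large-genome phages only cause lysis after that point, so your spreadsheet could discard the very candidate that fills the most gaps.

For each pair, calculate R as the treated area divided by the untreated area, both taken over hours 0 to 24. Mark an isolate as covered when R is under 0.8, making sure that this is beyond the scatter among untreated wells. Note separately when the running ratio first crosses that value, but do not eliminate a phage for being slow.

Now find the four that together cover the most isolates. Sequence them promptly and replace any that are temperate. Verify their hits with dilutions of purified phage, using 0.3% top agar if plaques are hard to see.

Late lysis is documented for very few jumbo phages, so yours may not show it. Plot the pairs where the new table disagrees with the export to find out.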